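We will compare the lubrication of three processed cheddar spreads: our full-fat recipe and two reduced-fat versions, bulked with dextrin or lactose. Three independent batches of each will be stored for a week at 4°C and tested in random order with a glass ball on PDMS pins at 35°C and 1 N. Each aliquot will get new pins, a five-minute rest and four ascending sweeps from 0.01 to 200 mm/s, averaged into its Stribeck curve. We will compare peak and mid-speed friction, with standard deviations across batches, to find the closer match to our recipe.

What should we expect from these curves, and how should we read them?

You can expect relatively high friction at low speed, often rising to a peak, followed by a decline as spread is drawn into the contact. An upturn at the fastest speeds may or may not appear. The full-fat recipe will probably give the lowest friction, since fat is largely melted at 35°C and can coat PDMS. Dextrin may bring the decline forward by thickening the water phase, so a mid-speed match need not mean equally fatty lubrication.

New pins, random order and independent batches deal well with carryover, drift and manufacturing variation. Drying should be a smaller concern unless runs are long. What those measures leave open is whether four sweeps on one aliquot measure the same thing. Shearing can break down the protein network and release fat, so the first sweep may differ from the rest in any recipe.

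The lactose version carries a more specific risk. Cold water holds only about 12 to 14 g of lactose per 100 g, and a spread bulked with it could exceed that and crystallize during the week at 4°C. Five minutes at 35°C may not redissolve the crystals. Hard particles could then raise friction and scratch the pins, leaving later sweeps to run on a damaged surface even as the crystals disappear. I can't say how likely this is without the lactose and moisture contents, but all three batches could do it alike, giving tight standard deviations around a misleading average.

Run the planned tests, but keep the four sweeps separate and base the comparison on the first, averaging only where they overlap. Also examine a smear of each stored batch between crossed polarizers after the five-minute warming, when most fat crystals will have melted. If angular crystals remain and friction drifts across sweeps, read the lactose curve as probable grittiness and wear. Otherwise, choose the version closer to full fat on both measures, relative to batch scatter.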